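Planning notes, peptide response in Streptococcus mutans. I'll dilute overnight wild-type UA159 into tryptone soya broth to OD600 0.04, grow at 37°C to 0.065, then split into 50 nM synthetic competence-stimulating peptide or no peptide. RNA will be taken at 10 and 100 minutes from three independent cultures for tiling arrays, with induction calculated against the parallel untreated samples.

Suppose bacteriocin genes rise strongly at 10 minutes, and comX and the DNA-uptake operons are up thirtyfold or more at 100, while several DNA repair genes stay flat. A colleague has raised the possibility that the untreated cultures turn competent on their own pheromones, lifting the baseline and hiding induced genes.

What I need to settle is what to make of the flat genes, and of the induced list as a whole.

The obvious reading is that the peptide triggers an early bacteriocin response, followed by ComX and the late competence genes, and that these particular repair genes are not appreciably induced.

Spontaneous competence in the controls could undo that if it had already driven the regulon near its maximum, leaving little for added peptide to do. But then comX and the uptake operons would be the first ratios to collapse. They are up at least thirtyfold, so the untreated cultures express them at no more than about 3% of the treated level. The strong bacteriocin response at 10 minutes likewise shows that the peptide-sensing pathway was far from saturated. Both fit young, dilute cultures that have had little chance to accumulate their own pheromone.

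A small competent fraction in the controls could trim the largest ratios, but it would not flatten one set of ComX targets while leaving others thirtyfold higher. For that, the repair genes would have to be fully switched on by a trace of signal that barely touches the core competence genes, and nothing here points to this.

The straightforward reading holds. I'll report the flat repair genes as not detectably induced at 10 or 100 minutes, and the induced list as a sound picture of the peptide response under these conditions, with bacteriocins early and competence genes later.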